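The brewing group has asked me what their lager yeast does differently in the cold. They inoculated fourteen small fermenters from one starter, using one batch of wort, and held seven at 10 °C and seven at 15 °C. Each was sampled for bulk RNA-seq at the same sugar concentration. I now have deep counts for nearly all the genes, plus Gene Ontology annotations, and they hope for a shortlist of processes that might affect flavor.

One starter and one wort could leave very little variation between vessels. If so, abundant genes, such as those for glycolysis, will get outsized signal-to-noise scores from ordinary fold changes. Label-permuting GSEA loses those scores in its null and may flag categories merely for containing a few such genes.

I cannot assume this yeast behaves that way, so I'll get edgeR dispersions from the raw table, taking 0.01 or less as a red flag. After median-of-ratios scaling, I'll calculate (cold mean − warm mean)/(cold SD + warm SD) and view boxplots by mean count, 1,000 genes apiece.

Should the boxes keep stretching above a few tens of reads, I'll submit the entire signed ranking of expressed genes to preranked GSEA, unweighted, with gene-set permutation. Stable boxes and dispersions generally over 0.1 would let me permute labels.

Before shortlisting anything, I'll look for leading edges propped up by a few abundant transcripts. I also want agreement from camera, because yeast genes are often tightly co-regulated and gene-set permutation makes that look like extra evidence.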